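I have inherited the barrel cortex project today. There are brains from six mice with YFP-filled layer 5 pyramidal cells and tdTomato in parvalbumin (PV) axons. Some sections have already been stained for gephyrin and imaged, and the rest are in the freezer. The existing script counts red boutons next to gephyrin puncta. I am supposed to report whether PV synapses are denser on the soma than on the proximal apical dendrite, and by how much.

I should stain the remaining sections for synapsin and GABA-A α1, and let that pair define a synapse. The current script could lose up to about a third of somatic synapses while losing only a tenth or so on dendrites, pulling down the very ratio I need. It would favor big boutons too. Sharper images would leave the gephyrin requirement in place, and an intrabody would still depend on the same protein.

My new rule will require a tdTomato bouton touching YFP, synapsin inside it, and α1 on that cell's surface no more than 0.15 µm away in 3D. I'll vary the background-based cutoffs and keep any gephyrin information purely descriptive.

Can I trust α1 to catch everything? That hasn't been established, so I'll request correlative electron microscopy on a subset and determine separate detection rates for soma and apical dendrite. Borrowed rates rest on too few mice.

I'll subtract shifted-channel matches, divide by the corresponding rate, and normalize to membrane area. I'll also tabulate all contacts beside confirmed ones. If they tell different stories, I need to examine marker coverage.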